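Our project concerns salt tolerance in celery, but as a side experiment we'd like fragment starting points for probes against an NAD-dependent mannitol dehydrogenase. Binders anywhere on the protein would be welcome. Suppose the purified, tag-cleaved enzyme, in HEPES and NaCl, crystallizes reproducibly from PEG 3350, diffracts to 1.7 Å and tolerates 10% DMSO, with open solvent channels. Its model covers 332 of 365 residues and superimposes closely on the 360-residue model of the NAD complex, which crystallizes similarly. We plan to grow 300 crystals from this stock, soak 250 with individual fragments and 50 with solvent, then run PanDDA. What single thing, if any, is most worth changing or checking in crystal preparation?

Fragment soaking works best when small, weak ligands can reach pockets that are already formed, and PanDDA needs those pockets to look alike from crystal to crystal. Access and data quality seem fine here: we have open channels, DMSO tolerance and 1.7 Å diffraction. Fifty solvent soaks from a reproducible condition should define the background adequately, and HEPES and NaCl are unlikely to compete seriously for binding.

Are the pockets formed, though? Our model lacks 33 residues, whereas the NAD complex lacks only five. Five could be frayed termini, but the other 28 or so apparently become ordered with cofactor. The close superposition cannot reassure us, because it compares only residues present in both models. Proteolysis or different packing could explain the gap, but both are less likely when the same enzyme gives a nearly complete model in similar crystals. In dehydrogenases, cofactor binding commonly orders loops around the catalytic cleft. We are inferring that location, but if it is right, we would be screening with part of the best pocket unbuilt. A millimolar fragment has little binding energy to spend on ordering a loop, and PanDDA cannot recover binding that never happens.

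Against that, NAD would occupy a site where fragments might bind, and a closed cleft could slow their entry. But we have no particular need for the cofactor site, whose conservation makes it an awkward source of selective probes anyway. We should keep most remote sites while gaining ordered surface and probably a complete substrate pocket. Since the complex crystallizes similarly, switching costs little.

The main avoidable risk is therefore a poor hit yield from partly disordered apo protein. We should add saturating NAD to the stock and grow the crystals as the complex, keeping its concentration constant through fragment soaks, solvent soaks and cryoprotection. Before growing all 300, we would confirm on a few that the extra residues stay ordered and diffraction holds in 10% DMSO.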